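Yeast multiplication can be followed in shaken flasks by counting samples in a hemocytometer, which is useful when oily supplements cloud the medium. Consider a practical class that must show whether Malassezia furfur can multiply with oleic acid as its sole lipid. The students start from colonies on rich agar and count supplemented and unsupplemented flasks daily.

The usual first choice is to disperse the acid in Brij-58, as for Saccharomyces synthase mutants. However cells are counted, starved M. furfur fails to multiply in that mixture, and slight growth of unstarved cells may reflect leftover lipid. Instead, starve the inoculum for three days without lipid or detergent, then supply 1 mM oleic acid in 1% Tergitol NP-40. Counts should climb, while those in a Tergitol-only flask stay level. Evidence across strains is thin, so check yours in both detergents, with and without palmitic acid.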